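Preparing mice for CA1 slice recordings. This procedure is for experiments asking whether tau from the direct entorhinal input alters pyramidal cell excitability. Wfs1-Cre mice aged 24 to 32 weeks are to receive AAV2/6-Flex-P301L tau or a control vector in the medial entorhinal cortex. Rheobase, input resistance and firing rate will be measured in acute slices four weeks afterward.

A quick finding of unchanged excitability could mistake weak tau delivery for tolerance of tau. Despite the Cre driver, injection at DV −3.7 mm directs tau to the dentate gyrus and labels CA1 less strongly.

1. **Set DV to −3.3 mm, at AP −4.85 and ML +3.45 from bregma.** This placement labels CA1 well and leaves the dentate mostly unlabeled.
2. **Deliver 700 nl at about 3.3 × 10^11 genome copies/ml.** Other volumes may not give the same distribution.
3. **Rehearse both depths in a few mice with a reporter.** Staining for HT7, Wfs1 and reelin at four weeks reveals tau's destination and its source cells.
4. **Probe for human MAPT mRNA.** CA1 neurons carry Cre, so some may produce tau themselves. Clear entorhinal signal shows that the probe works.
5. **Trace any dentate labeling.** Wfs1-positive sources call for a depth check, and Wfs1-negative sources for driver and vector checks.
6. **Let the histology decide.** Start the recording cohort at DV −3.3 when CA1 has tau, few of its cells have the mRNA, and the dentate is largely spared.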